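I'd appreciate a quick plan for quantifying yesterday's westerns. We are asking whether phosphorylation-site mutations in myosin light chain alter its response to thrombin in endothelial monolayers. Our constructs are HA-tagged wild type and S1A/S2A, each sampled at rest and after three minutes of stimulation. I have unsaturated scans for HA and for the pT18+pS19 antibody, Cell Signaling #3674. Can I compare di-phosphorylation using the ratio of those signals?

A hasty verdict would wrongly dismiss your mutant's signal as mono-phosphorylation. That concern belongs to S19A, which this antibody detects on blots with only T18 phosphorylated, despite looking di-phospho-specific in native lysates and immunofluorescence. T18A and T18A/S19A stay blank.

Your substitutions are at residues 1 and 2, leaving T18, S19 and their surroundings intact, so use your ratio. Subtract local background, divide the tagged phospho band by its HA signal, and compare the thrombin responses across independent experiments. Report the result as relative di-phosphorylation.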